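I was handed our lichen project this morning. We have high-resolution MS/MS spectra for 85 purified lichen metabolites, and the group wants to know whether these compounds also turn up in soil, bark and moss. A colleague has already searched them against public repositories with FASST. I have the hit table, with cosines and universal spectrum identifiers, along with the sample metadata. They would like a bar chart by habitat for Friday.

My first instinct is to keep everything above 0.7, glance at some mirror plots and start counting. But FASST compares simplified spectra, so peaks that contradict a match may never enter its score. Where a few common fragments dominate, counts could be around ten times too high. I don't know the loss for lichen compounds, and viewing twenty plots won't clean the other rows.

So every row is a candidate. I'll fetch each original spectrum by its identifier and set aside any I can't get. Using unfiltered, consistently scaled intensities, I'll pair peaks one-to-one within 0.02 Da and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²). Only pairs go in the numerator, while every peak goes in the denominator, which makes unexplained signal lower the score.

I'll start by requiring a cosine above 0.7 and three matched ions, then inspect borderline plots. I need survival fractions for each metabolite, since uneven losses could reorder the habitats. The metadata get joined after that, and the chart will say that it counts samples with putative matches.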